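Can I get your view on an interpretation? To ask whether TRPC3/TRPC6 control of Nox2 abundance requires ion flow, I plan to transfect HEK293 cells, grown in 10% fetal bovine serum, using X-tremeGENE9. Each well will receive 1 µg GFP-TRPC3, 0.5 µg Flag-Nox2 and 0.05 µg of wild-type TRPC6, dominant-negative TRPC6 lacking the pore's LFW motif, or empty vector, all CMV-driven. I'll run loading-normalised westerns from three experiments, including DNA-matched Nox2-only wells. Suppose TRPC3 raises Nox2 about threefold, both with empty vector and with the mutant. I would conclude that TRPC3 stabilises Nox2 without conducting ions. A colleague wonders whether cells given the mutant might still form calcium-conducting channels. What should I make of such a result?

Your colleague's concern comes down to the plasmid ratio. The mutant silences TRPC3 by joining the same tetramer, and you are supplying one part mutant to twenty parts TRPC3 from the same promoter. Assuming similar expression and random assembly, the fraction of channels with no mutant subunit is (20/21)⁴, or roughly 80%. Even if one mutant subunit kills a channel, most of the conductance remains. You would therefore expect about the same threefold rise in Nox2 whether or not ion flow is needed, and three westerns are unlikely to resolve the small difference.

A more direct test is to replace TRPC3 with its own pore-dead mutant at matched expression. Alternatively, supply the dominant negative in severalfold excess. In either case, confirm the loss of OAG-evoked current or calcium entry, and add a cycloheximide chase if you want to claim stabilisation.

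The result you describe would show that TRPC3 raises Nox2 abundance, but it would leave open whether ion flow is required, because most channels would still conduct.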